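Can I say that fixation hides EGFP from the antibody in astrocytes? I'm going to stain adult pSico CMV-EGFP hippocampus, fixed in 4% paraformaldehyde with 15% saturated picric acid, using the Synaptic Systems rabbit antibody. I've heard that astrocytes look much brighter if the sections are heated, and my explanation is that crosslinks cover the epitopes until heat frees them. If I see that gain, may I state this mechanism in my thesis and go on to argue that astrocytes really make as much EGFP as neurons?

You can state the gain, but neither of those conclusions follows from it. In your preparation, standard staining gives a strong signal in many neurons and a poor one in astrocytes. Heated sections show much stronger, consistent astrocyte labeling, including in CA1 and dentate gyrus.

Exposure of hidden epitopes is a plausible reason, but it is unproven. Heat might instead help the antibody get into the tissue. Prolonged Triton X-100 doesn't cure the weak staining, but that doesn't rule out penetration. Equal expression is a separate claim, and astrocytes could become much easier to detect while still containing less EGFP than neurons.

Fortunately, the procedure works whichever explanation is right. After blocking, put the sections in 0.1 M Tris, pH 8.0, plus 50 mM glycine at 80°C for 15 minutes, then add anti-EGFP and anti-GFAP. Score against transgene-negative hippocampus that has been heated, stained and imaged the same way.

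For the thesis, write "Heating enhanced astrocytic EGFP staining, possibly by exposing epitopes or improving antibody access," and drop the argument about equal amounts.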